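When plasticity improves stimulus decoding in a recurrent spiking network while strengthening inhibition, a never-trained random network with the same final excitation/inhibition balance recovers nearly all of the gain. Stronger inhibition alone is enough. Yet freezing and shuffling the learned weights drops accuracy to chance, below the untrained baseline. That collapse misleads because it shows that one network can be broken, not that the improvement required learned connectivity.

Why the shuffled network fails is unknown. One untested explanation is that shuffling leaves strongly driven neurons under-inhibited, destabilizing activity. Another is that the learned weights work only while plasticity keeps adjusting them, so freezing alone causes the failure.

Whatever the cause, use a balance-matched random network as your control:

1. Measure the trained network's final balance, g, the ratio of inhibitory to excitatory synaptic strength. For conductance synapses, each strength is the mean peak conductance, including learned weights, times the decay time, times the absolute difference between resting and reversal potentials.
2. Draw fresh random weights from the initial distribution and multiply the inhibitory ones by final g divided by initial g. If training raised g from about 3.5 to 12, set the control to about 12. Keep plasticity off.
3. Give the initial, trained and matched networks the same inputs. Train a fresh readout for each and score held-out responses across several seeds.

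Before crediting learned connectivity, compare these accuracies. If the matched network recovers most of the gain, report that this portion does not require learned connectivity. This does not reveal how the trained network works or why the shuffled one fails. If it falls well short, also match each connection type's mean strength and the firing rates, irregularity and synchrony during stimulation. A remaining gap could reflect the weights' arrangement, their distribution or ongoing plasticity.

This recovery is established in simulated integrate-and-fire networks classifying three stimuli near ceiling accuracy, with inputs that strongly favor plasticity. Harder tasks, sequence memory and other learning rules may behave differently.

Shuffling is enough when it leaves accuracy intact, which shows that the learned arrangement is unnecessary. It also tests whether a particular network depends on its arrangement, provided a frozen, unshuffled copy still performs well. If plasticity leaves each connection type's mean strength unchanged, your untrained baseline is already matched. Otherwise, build the matched network, and never claim that the gain it recovers requires learned connectivity.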